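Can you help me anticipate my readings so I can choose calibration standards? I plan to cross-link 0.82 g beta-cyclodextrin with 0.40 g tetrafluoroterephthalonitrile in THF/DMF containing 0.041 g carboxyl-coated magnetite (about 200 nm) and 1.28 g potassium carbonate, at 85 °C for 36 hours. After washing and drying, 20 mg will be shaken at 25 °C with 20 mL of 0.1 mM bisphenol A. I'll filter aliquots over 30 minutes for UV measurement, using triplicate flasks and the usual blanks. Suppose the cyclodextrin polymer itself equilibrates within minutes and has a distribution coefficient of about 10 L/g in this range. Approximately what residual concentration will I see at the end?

I'll begin with the mass balance. The dose is 20 mg in 20 mL, or 1 g/L. With a distribution coefficient of 10 L/g, the fraction left dissolved is 1/(1 + 10), giving about 9 µM. Uptake is then about 0.09 mmol/g, comfortably below the likely cyclodextrin content.

That coefficient belongs to the polymer alone, though, and I would be weighing a composite. Magnetite is about 3% of the combined monomer and particle mass. If the polymer yield were only 20% and all the magnetite were retained, it would be roughly 15% of the product, raising the residual only to about 10.5 µM. Could it also block pores? Particles of 200 nm are far too large to enter the cavities or small pores, and being dense they occupy little volume. They would have to disable over half the binding capacity to double the residual, which seems unlikely. Even somewhat slower uptake should finish within 30 minutes.

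I also wonder whether filtered samples compare fairly with unfiltered standards. Bisphenol A can adsorb strongly to nylon, and the fractional loss need not be equal at 100 and 10 µM, so a control at the starting concentration may not cancel it. Hydrophilic PTFE, with the first portion discarded and recovery checked at 10 µM, should keep this small. Your sorbent blank should account for any absorbing leachate.

I would expect about 10 µM, or 0.01 mM (roughly 2.3 mg/L), corresponding to 90% removal. Standards at 0, 2.5, 5, 10, 20, 50 and 100 µM will cover both the endpoint and the early samples. The final absorbance near 276 nm will be only about 0.03 in a 1 cm quartz cell, so use a longer path if your baseline is unsteady.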